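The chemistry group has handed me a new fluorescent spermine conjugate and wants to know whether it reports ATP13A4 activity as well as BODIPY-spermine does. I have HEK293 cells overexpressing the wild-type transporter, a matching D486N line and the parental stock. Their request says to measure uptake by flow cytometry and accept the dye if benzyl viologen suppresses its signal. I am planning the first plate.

Their acceptance rule could throw out a good dye. Benzyl viologen works against native uptake in some lines, but uptake driven by overexpressed ATP13A4 can carry on regardless. An unchanged signal would tell me little about the conjugate.

I will base acceptance on wild-type cells being clearly brighter than the inactive D486N cells, and use competition by methylglyoxal bis(guanylhydrazone), or MGBG, as support. Each line gets half an hour in 10 µM MGBG or vehicle, then either dye at 1 µM for two hours. After washing and subtracting background, I will divide the wild-type-minus-mutant gap with MGBG by the same gap with vehicle. One minus that ratio is the fraction blocked, which may well fall short of one.

What is known about these blockers in overexpressers comes from one breast epithelial background. I will therefore try both drugs in HEK293, letting the BODIPY-spermine wells show which works here. I will monitor viability too, since MGBG hits overexpressers harder, and remind the chemists that it is not specific to ATP13A4.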